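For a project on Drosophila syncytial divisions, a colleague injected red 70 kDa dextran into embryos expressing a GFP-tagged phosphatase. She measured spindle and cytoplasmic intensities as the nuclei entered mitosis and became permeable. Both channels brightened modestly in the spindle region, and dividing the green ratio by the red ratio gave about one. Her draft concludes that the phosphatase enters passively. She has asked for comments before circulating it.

Repeat the measurement with labeled polyethylene glycol (PEG) before keeping that conclusion. A quotient of one shows only that the phosphatase behaves like dextran. In C. elegans embryos, dextran concentrates in the spindle region after envelope breakdown, whereas PEG does not. If flies behave similarly, the division may have canceled real enrichment. A second dextran size is unlikely to settle this, because different sizes accumulate almost together in worms.

Support for this contrast is narrow and its mechanism is unknown, so check it in flies. Inject nonreactive red PEG alone, with 20–40 kDa as an initial guess. Look for exclusion from interphase nuclei, followed by a spindle-to-cytoplasm ratio near one. Free GFP in separate embryos provides a check on that plateau. Try another dye or polymer if PEG clearly accumulates.

Then remeasure both channels with centrosomes masked, and divide the phosphatase ratio by the PEG ratio once the latter is steady. Include the uncorrected curves, since this correction is provisional. Keep dextran as a separate comparison for nonspecific accumulation, because exceeding PEG does not demonstrate specific binding.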